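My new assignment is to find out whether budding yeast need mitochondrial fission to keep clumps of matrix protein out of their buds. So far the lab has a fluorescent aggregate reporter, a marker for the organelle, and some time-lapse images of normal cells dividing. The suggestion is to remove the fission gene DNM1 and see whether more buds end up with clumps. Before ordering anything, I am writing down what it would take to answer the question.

What else changes when I remove Dnm1? Fusion carries on, and the tubules become nets. Clumps congregate there, so the mutant could match or beat normal retention even if fission ordinarily helps. I cannot divide that effect away using bud mitochondrial volume, since clumps do not follow volume evenly. I have to fix the shape through genetics.

That makes dnm1Δ fzo1Δ my key strain, because it keeps tubules while lacking fission. I expect sluggish clustering and more clumps in buds. I also want dnm1Δ mgm1Δ, where the matrix is believed to be broken into compartments. It should barely cluster and should pass on the most. Plain dnm1Δ just tells me about nets.

Order matters. DNM1 goes first, or the mitochondria will fragment and lose their genome. Ideally the reporter goes in last. I will take marker images roughly every ten seconds to make sure the doubles are tubular and never split.

I need an inducible reporter, since constant expression leaves too few clumps to watch them merge. After about 90 minutes of induction, I will follow single cells for 90 minutes or more, noting clump count, average distance to their centroid, and net or tubule location. Then I will score buds with any clump, aiming for 150–300 cells of each strain and also comparing equal starting loads.

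Could they simply drift together? I will use t = x²/(2D), measuring spacing x and diffusion coefficient D relative to the organelle. With 1.6 µm and 0.0001 µm²/s, meeting would take around 3.6 hours, longer than two cell cycles.

If the doubles cluster slowly and transmit more, I can argue for remodeling, though fusion is gone too and Mgm1 affects cristae. For placement, I will map wild-type cuts from clump edge (0) to the closest tip or junction (1) and test against a uniform distribution. The supporting evidence covers only one protein and background, so I must measure my own effect sizes.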